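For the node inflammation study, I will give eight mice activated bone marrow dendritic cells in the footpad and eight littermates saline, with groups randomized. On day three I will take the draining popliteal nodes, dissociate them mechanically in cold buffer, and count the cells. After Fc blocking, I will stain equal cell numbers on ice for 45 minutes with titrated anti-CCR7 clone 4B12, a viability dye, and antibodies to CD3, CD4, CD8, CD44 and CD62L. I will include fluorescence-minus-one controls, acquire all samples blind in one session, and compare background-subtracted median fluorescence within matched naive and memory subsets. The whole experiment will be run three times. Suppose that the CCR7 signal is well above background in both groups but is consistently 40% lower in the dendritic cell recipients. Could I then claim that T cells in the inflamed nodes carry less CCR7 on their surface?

A 40% difference that repeats three times in randomized littermates, acquired blind, is unlikely to be chance or instrument drift. Inflammation changes the mix of T cells in a node, but I am comparing matched subsets, and equal cell numbers keep the antibody supply comparable. Mechanical dissociation avoids enzymatic damage to the receptor. Staining with 4B12 is weaker on ice than at 37 °C, yet both groups are well above background, and a uniform loss of sensitivity would leave their ratio alone.

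But would the antibody find the same fraction of receptors in both groups? Clone 4B12 can block CCR7 function, and bound chemokine can interfere with its binding, though results on this masking differ between labs. Activated dendritic cells make CCL19, and I am sending them into the very nodes I will sample. Their neighboring T cells could therefore arrive in my tube with more receptors occupied. Keeping everything cold preserves the surface as it was, but it also slows the release of bound ligand. Fluorescence-minus-one controls say nothing about receptors that are present and covered.

If that happened, cells with identical amounts of surface CCR7 could stain 40% less brightly, and they would do so in every repeat. CCL19 also drives internalization, so real loss is entirely plausible, and I could have a mixture of the two. Staining warm would not separate them, because ligand would come off while internal receptors recycled to the surface.

I need to uncover the receptors while trafficking remains stopped. I will split each sample and give half a brief, ice-cold acid wash before neutralizing and staining. To check that treatment, I will include control cells with and without CCL19 loaded on ice, confirming that the wash restores any masked signal without damaging the epitope. A gap that persists would support less surface receptor, while one that closes would point to occupancy.

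I cannot predict which I will find. Until then, I will claim only that T cells from inflamed nodes show lower surface staining with 4B12, and leave the amount of CCR7 open.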